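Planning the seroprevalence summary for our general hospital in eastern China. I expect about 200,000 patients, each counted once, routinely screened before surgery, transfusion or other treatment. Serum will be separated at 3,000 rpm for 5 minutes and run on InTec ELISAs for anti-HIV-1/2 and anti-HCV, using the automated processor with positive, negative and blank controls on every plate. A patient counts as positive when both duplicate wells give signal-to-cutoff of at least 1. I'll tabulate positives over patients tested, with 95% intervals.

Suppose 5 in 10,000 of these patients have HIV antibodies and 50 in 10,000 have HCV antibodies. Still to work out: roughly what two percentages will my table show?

I start with 100 true HIV positives and 1,000 true HCV positives, or 0.05% and 0.50%. The assays should find nearly all of them, but what else could colour a well?

The coated antigens and plastic can also bind unrelated antibodies, particularly in patients with autoimmunity or high immunoglobulins. A five-minute spin of incompletely clotted blood can leave fibrin that traps conjugate through washing, or red cell material with peroxidase-like activity. Duplicates remove occasional splashes and washer faults, but both wells share whatever is in the serum, and plate controls cannot reveal that.

How much would matter? Just 0.05% false reactivity doubles my HIV figure. Assuming a rough specificity of 99.9%, I get 200 false positives beside 100 true ones. For HCV, roughly 99.7% specificity adds 600 to the true 1,000. Narrow confidence intervals will simply surround the inflated values.

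I therefore expect roughly 0.15% for HIV and 0.8% for HCV, depending on actual kit specificity, with most HIV reactives being false. I would label these screening reactivity rates, and report seroprevalence only after HIV immunoblot confirmation and a supplemental HCV antibody assay.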